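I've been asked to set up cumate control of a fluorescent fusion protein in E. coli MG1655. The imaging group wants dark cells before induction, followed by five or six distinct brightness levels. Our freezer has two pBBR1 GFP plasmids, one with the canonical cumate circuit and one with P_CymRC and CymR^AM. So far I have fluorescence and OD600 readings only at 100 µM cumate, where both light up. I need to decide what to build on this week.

Those readings say nothing about darkness or intermediate levels. The evolved pair is tempting, but its S110G and A171V substitutions raise basal expression on pBBR1, even in E. coli. It also responds at lower doses, squeezing the range I need for those brightness steps.

So I'll keep P_CymRC and the codon-optimized cassette, and restore both Ser110 and Ala171. That gives CymR^GV, which should be tighter than either freezer plasmid. The evidence covers just one backbone in two species, so I'll run all three together.

I'll use solvent alone and a few micromolar to about 200 µM cumate, going higher if output is still rising. From (fluorescence − blank fluorescence)/(OD600 − blank OD600), I'll score baseline, maximum and graded range separately.

Dark cells can still leak. I'll blot uninduced samples, then express an enzyme in a strain lacking it and compare uninduced product with an enzyme-free control. If the remainder matters, I'll integrate one copy and retest. Before anyone interprets cell physiology, we also need empty-circuit and circuit-free controls, each with and without cumate.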